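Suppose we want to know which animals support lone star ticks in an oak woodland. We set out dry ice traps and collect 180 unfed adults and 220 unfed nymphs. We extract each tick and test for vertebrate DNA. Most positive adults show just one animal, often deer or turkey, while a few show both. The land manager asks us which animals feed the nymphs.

You will want to say that each adult names its last host. But that adult has fed twice, and ticks digest blood inside midgut cells, where remnants can outlast two molts. In laboratory-fed *Ixodes ricinus* adults, larval host DNA can appear about as often as nymphal host DNA, sometimes alone. Assays miss meals, so our lone turkey could belong to either stage.

Write "larval or nymphal meal, stage unresolved" beside every adult detection, however strong. Keep deer and turkey together if the negative controls are clean and you have excluded cross-hybridization. Both meals may be real.

Run each extract three times and count each host once per tick. Then divide each host's detections by all host detections, separately for each stage. Our nymphs have fed only once, so their shares describe larval hosts. To answer the manager, we need independent evidence, such as nymphs collected from animals.

The carryover evidence is thin, and laboratories disagree. Check it in this species by testing adults reared on different blood at each stage.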